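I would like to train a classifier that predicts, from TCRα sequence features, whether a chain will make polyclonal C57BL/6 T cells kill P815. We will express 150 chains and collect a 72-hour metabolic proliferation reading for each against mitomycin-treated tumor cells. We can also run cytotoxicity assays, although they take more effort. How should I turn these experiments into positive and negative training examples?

Most people would first label the tumor responders as killers, perhaps confirm them, and call everything else negative. That would put about half of your true killers in the negative class. They fail metabolic proliferation against P815 but pass against splenocytes sharing its MHC haplotype. Cross-validation on the same labels would not expose the error, so fix the labels at the bench.

1. Give DBA/2 splenocytes 25 µg/mL mitomycin C for 45 minutes at 37°C, then wash. Use 300,000 with 100,000 transduced T cells per round-bottom well, with syngeneic splenocytes in background wells.
2. At the same time, give P815 50 µg/mL for 60 minutes at 37°C, then wash. Use 50,000 with 100,000 T cells per flat-bottom well, and plate T cells alone too. Both stimulators are needed, as splenocytes can also overlook a killer.
3. Read proliferation after 72 hours in 200 µL. Select every chain that, with either stimulator, is significantly above its own unstimulated or syngeneic background and above the allogeneic responses of untransduced and vector-only cells.
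4. For each selected chain, incubate 600,000 T cells with 300,000 untreated fluorescent P815 cells in 2 mL for 24 hours. Score dead targets with 75 µM propidium iodide. Include untransduced and vector-only cells, and repeat with syngeneic EL4 targets.
5. Label a chain positive if it kills P815 above both controls and spares EL4. Label it negative if it is tested and does not kill P815 above controls. Set aside chains that kill both tumors.

A chain that fails both proliferation assays may still kill, so leave it unlabeled until it has been through step 4. If you need more negatives, test those chains directly. Train and evaluate the classifier only on labels that come from the killing assay.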